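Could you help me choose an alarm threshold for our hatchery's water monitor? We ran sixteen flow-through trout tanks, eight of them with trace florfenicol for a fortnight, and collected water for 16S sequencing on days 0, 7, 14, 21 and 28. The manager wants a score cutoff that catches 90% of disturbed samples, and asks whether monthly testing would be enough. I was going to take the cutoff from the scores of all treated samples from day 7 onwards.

Settle which samples are really disturbed before choosing any cutoff. Low-dose water may not shift clearly until day 14, and may look normal by day 21 while the trout's skin remains altered. Forcing the alarm to catch those samples would push the threshold into the control range.

First, hold out two tanks per group. Using the others, calculate Bray–Curtis dissimilarities at equal depth and run a tank-level PERMANOVA for each day. Accept a day as positive only if treated water lies clearly further from that day's controls than controls lie from each other, beyond any gap on day 0.

Next, treat controls, baselines and control-like washout samples as negatives, leaving out unclear days. Keep dosing history in another column. Train the model, cross-validate by tank, and put the cutoff at the tenth percentile of the cross-validated positive scores. Check false alarms and the rise and fall of scores in the held-out tanks.

Finally, test at intervals shorter than your observed positive window. Monthly sampling could miss an entire episode. Evidence on timing is sparse, so rely on your own dates, and warn the manager that quiet water does not establish healthy fish.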